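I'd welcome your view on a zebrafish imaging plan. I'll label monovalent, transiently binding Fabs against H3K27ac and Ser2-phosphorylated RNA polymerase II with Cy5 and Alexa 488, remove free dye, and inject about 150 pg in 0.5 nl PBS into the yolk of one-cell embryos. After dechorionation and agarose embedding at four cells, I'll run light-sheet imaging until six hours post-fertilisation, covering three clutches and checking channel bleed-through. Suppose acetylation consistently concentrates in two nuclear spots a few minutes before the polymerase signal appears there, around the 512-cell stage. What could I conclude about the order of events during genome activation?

The signal in each channel reports where a Fab accumulates above its freely diffusing pool. Protein injected into the yolk at the one-cell stage is carried into the blastodisc by cytoplasmic streaming, and Fabs can enter nuclei, so both probes should reach their targets.

One concern is that injection or epitope masking changes the process being watched. Half a nanolitre is a routine volume, and 150 pg of Fab is about two billion molecules, or at most a few million per cell at the 512-cell stage. That is not negligible, but the probes are monovalent, much of the pool is free, and binding turns over within seconds, leaving natural partners repeated access. To create the order, they would have to hold back elongation for minutes in successive cycles. That is unlikely, and normal cleavage timing and epiboly alongside uninjected siblings would exclude gross disturbance.

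A second concern is that the spots could appear in sequence without any real sequence of modifications. Dense chromatin could concentrate a histone probe, while a less sensitive polymerase channel could cross the detection threshold late. Density alone, however, should highlight many regions, rather than just the two that later transcribe. Unequal sensitivity would tend to give curves that coincide once each is scaled to its own peak, which can be checked in the same movies. With Fab exchange taking seconds and polymerase accumulating steeply, a consistent lead of minutes is more likely to be biological.

The supported conclusion is that local H3K27 acetylation precedes detectable polymerase II elongation at these early activated sites. The two spots are very probably the two alleles of the miR-430 cluster, which a probe for its transcripts could confirm. The result is consistent with acetylation priming transcription, but it does not establish necessity, precedence over polymerase recruitment or initiation, or the same order at every zygotic gene.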